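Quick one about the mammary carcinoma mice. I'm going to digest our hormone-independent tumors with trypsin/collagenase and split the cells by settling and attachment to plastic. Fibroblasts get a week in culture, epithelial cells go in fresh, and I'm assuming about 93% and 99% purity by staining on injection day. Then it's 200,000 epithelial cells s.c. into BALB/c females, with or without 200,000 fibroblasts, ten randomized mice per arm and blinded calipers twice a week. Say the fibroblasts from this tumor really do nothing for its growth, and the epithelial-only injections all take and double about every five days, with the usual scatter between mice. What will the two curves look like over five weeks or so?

Calipers measure total lump volume, so with inert fibroblasts the curves could separate only if the mixed injection added appreciable bulk or extra tumor cells. Bulk is easy to dismiss: 200,000 fibroblasts occupy roughly a cubic millimeter or less, which is below what you can measure under the skin.

Tumor cells carried along in the fibroblast preparation deserve a closer look, since they would grow and be credited to the fibroblasts. At 93% purity, if every contaminant were a viable tumor cell, you would add 14,000 to about 198,000, a 7% increase. That is a tenth of a doubling, or about half a day's head start. With the same doubling time, the volume difference stays at 7% throughout, which is only about 2% in diameter and well within caliper error and normal scatter between mice. Because the epithelial-only injections all take, the extra cells also cannot be rescuing a marginal inoculum.

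Could the stain be missing tumor cells that have become fibroblast-like in culture? It could miss some, but to gain even one doubling, essentially the whole fibroblast preparation would have to be tumor cells as potent as your fresh ones. Nothing here suggests that, and measuring purity on injection day already accounts for ordinary epithelial overgrowth during the week.

You should therefore see two essentially overlapping curves. Both will have an initial period with nothing measurable, become palpable at about the same time, and then rise together, doubling every five days or so. Five weeks allows up to seven doublings, or roughly 130-fold growth, with less if there is an engraftment lag or late slowing. The error bars will widen as the tumors grow, and either mean may sit a little higher by chance. On a log scale, the lines will be parallel and nearly coincident. A sustained severalfold gap or a clearly steeper slope would not be explained by this level of contamination.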